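Dear student,

Simulated digestion is meant to show how much drug an oily formulation keeps in the watery phase. With some formulations, that amount plunges minutes after enzyme is added and then partly recovers, possibly because early digestion products briefly overload the medium. A final sample understates the plunge.

Similarly, microbiologists count infectious Anaplasma by the compartments these bacteria form inside cells. The compartments start emptying before a next-day count, so the total comes out low unless release is blocked. In both cases, the system keeps changing and erases the evidence. Now consider your proposal.

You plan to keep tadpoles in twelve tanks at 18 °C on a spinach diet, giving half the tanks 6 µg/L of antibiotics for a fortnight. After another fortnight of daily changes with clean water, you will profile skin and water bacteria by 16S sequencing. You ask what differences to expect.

Your second fortnight corresponds to the rest of the digestion, and your suspended bacteria to the compartments that empty uncounted. I suspect that the water will look much like the controls, whatever the skin shows, and you might conclude that it was never affected. You can't block the loss as the microbiologists do without abandoning your washout, so you must sample sooner.

With carp, water can lose its shift within a week while skin stays altered, probably through water exchange. Very early sampling can fail too, since low doses may take two weeks to register. Tadpoles need their own check, so filter water before dosing, on days 7 and 14, and weekly afterwards. Sequence day 14 first. Describe a date's water as disturbed only if treated tanks lie further from same-day controls than those controls lie from each other.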